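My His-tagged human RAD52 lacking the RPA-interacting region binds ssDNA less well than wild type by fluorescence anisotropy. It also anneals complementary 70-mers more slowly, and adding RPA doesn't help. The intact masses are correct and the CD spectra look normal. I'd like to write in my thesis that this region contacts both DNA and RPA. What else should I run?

Find out whether your mutant simply contains more closed rings. Deleting this region can shift RAD52 from open toward closed rings, which can bind ssDNA about an order of magnitude more weakly, anneal poorly and get no boost from RPA. That could mimic all three observations while leaving gels, mass and CD looking normal. Not every lab sees open rings, so test both stocks.

1. Use high-resolution cation exchange with a 0.2–0.6 M NaCl gradient in 25 mM HEPES pH 7.0 containing reductant.
2. Assign peaks from EM class averages. Open rings normally lead, but your tag and deletion change the charge.
3. If both are present, separate them with a salt hold of five column volumes at the leading peak, then gel-filter each.
4. Repeat your assays on equal concentrations of open rings, annealing in magnesium with and without RPA.

Judge each defect separately. DNA binding might recover, pointing to ring opening, while RPA still fails to stimulate or even inhibits. Follow any surviving defect with a direct binding experiment before claiming a contact.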